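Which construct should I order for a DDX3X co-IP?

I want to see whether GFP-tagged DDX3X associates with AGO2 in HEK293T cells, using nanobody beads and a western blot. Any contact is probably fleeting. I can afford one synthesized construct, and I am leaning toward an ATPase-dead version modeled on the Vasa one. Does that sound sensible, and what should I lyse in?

Order wild type. Vasa's E→Q trap doesn't reliably transfer: DDX43 with that change locks onto RNA given ATP, yet pulls down less Ago3 than normal DDX43 when none is added.

Make your starting buffer with 1 mM EDTA instead of magnesium, and skip ATP. That boosts partner yield for wild-type Vasa and DDX43 in a silkworm line, though DDX3X could differ. Alongside it, try magnesium with ATP or AMP-PNP, since nucleotide is essential for some partners and knocks others off. Keep whichever gives the most AGO2 over a GFP-only control per captured bait.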